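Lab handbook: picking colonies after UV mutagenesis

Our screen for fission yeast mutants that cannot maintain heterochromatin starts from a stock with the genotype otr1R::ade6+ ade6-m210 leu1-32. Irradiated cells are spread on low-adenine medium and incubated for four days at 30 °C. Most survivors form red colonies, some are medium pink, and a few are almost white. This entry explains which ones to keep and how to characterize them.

Choosing the palest colonies causes trouble in ade6-DN/N strains, where complete heterochromatin loss leaves a colony distinctly pink. Our stock carries ade6-m210, with which complete loss gives faint pink to nearly white. The usual practice of picking pale colonies is therefore correct here.

1. Grow the parent and an ade6-m210 clr4∆ strain on the same batch of medium as the screen. Reports of the shades are mixed across laboratories, so confirm that you get a red parent and a very pale mutant.

2. Pick the faint pink and nearly white colonies. They resemble the control that lacks H3K9 methylation, which makes them the best candidates. There is no reason to prefer medium pinks in this stock.

3. Restreak each pick beside both controls. This purifies the clone and shows whether its color is reproducible.

4. Check growth on rich medium, and give lower priority to very slow or temperature-sensitive clones. Chaperone mutants behave this way, and color separates them poorly in this background. Do not reward vigorous growth without adenine, because they can outgrow clr4∆ there.

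5. Measure reporter RNA by RT-qPCR, using an assay that distinguishes it from the ade6-m210 transcript. A colony can be white simply because it cannot make pigment.

6. Measure tlh or cenH RNA. A strong increase points to a general heterochromatin defect, whereas RNAi and chaperone mutants keep these regions largely silent.

7. Finish with H3K9me2 ChIP at dg and tlh, normalized to act1. General mutants drop to background at both. RNAi mutants keep about a third to a half of the dg signal and retain the mark at tlh. ChIP at the reporter cannot separate them because both lose the mark there.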